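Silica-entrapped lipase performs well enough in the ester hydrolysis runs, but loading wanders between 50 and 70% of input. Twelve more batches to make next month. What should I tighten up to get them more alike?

I'd tighten the silica precursor preparation first, since its age and extent of hydrolysis strongly affect capture.

- Use one bottle of precursor, and fix the acid dose, temperature, hydrolysis time and delay before use.
- Make one buffer stock and keep the pH after precursor addition within 0.1 units, strengthening the buffer if it drifts.
- Freeze single-use aliquots of one clarified, assayed lipase stock.
- Keep the vessel, volume, stirring, addition rate, ageing and washes identical.

Before starting, assay one batch's supernatant and washes in triplicate, spun hard and read against an enzyme-free preparation, as some scatter may be measurement. Then make three batches on separate days. If they still wander, dose by activity per milligram, or blend all twelve if they needn't be independent replicates.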